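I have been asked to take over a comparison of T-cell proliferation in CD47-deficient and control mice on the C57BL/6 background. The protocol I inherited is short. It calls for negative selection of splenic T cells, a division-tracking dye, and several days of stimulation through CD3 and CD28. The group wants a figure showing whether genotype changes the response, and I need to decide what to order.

My first instinct is to plate matching totals, but those could conceal different mixtures. If our cocktail targets NK cells through CD49b, CD11b and B220, immature ones without those markers will survive selection. Deficient mice have more, and theirs also divide more in stimulated cultures. I will order CD3, CD4, CD8 and NK1.1 antibodies and stain both groups before labeling and at readout. I will match CD3+ input and score division only in CD4+ or CD8+ cells lacking NK1.1. Evidence is sparse, so I need our own carryover measurements.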